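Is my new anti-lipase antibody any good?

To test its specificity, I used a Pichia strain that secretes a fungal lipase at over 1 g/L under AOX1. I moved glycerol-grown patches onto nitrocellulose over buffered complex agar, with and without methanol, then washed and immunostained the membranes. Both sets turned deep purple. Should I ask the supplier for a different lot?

Test it on an empty-vector strain first, because both membranes may really carry lipase. With such a productive strain, omitting methanol may leave the color undiminished, probably because slight AOX1 activity after glycerol deposits enough protein to saturate detection. This is only sparsely documented, so check by patching both strains together, isolating the methanol-free plate from vapor, washing off the cells and developing identically. If only the lipase strain stains, you have no reason here to return the antibody. If both stain, investigate nonspecific binding or endogenous phosphatase.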